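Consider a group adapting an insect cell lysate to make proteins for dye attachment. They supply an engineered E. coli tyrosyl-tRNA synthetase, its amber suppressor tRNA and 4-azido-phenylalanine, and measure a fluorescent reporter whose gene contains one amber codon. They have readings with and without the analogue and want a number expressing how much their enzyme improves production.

Start from how the light arises. A ribosome finishes the reporter when a tRNA reads through the amber codon, regardless of what charged that tRNA. A reading can therefore reflect background fluorescence, readthrough with natural amino acids, analogue loaded by the added enzyme, and analogue loaded by host enzymes.

The last source appears to operate with this analogue and tRNA in tobacco BY-2 lysate, where reporter forms without engineered synthetase. Support is limited to fluorescence in that system, so insect lysate needs its own measurement.

Withholding the analogue removes the last two sources together. The resulting drop could thus be large even with dead enzyme. Withholding only the synthetase leaves the host route available, which makes it the necessary baseline. The procedure follows from this.

1. Measure complete reactions (C), synthetase-free reactions (H) and a reporter with no amber codon (R). Keep the analogue-free reaction to detect natural readthrough, and subtract a template-free blank from everything.

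2. Add the enzyme purified, since lysate still expressing it can sharply depress yield. Borrow initial conditions from BY-2 and adjust them: 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase.

3. Divide by R to account for expression capacity. Suppression is C/R with enzyme and H/R without it, so **gain = (C − H)/R**. The routes compete for tRNA and ribosomes and need not add independently. The gain therefore measures net improvement, and gives neither a catalytic rate nor the fraction charged by the enzyme.

4. Infer activity only from a gain that stays positive across repeats. As H approaches R, even good enzyme has little room to show itself. In that case, decrease analogue or tRNA and titrate enzyme upward from zero.

5. Because host charging may depend on the substrate, repeat both omissions with another accepted analogue, such as O-propargyl-tyrosine.

6. Establish what was incorporated by mass spectrometry or click labeling. Neither reveals which enzyme acted.

When H is at background, the gain reduces to C/R and the group's original comparison suffices.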